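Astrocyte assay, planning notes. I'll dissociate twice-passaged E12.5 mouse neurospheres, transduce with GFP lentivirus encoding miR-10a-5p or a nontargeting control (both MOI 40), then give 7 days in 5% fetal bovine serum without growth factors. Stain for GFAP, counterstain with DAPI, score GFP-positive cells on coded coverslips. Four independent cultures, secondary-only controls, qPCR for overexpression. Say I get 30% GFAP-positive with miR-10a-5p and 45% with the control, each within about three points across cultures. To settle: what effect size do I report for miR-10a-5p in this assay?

MOI 40 is a substantial viral load, and transduction stress or heavy hairpin expression could shift survival and GFAP expression in neural progenitors. To create this difference, though, the burden would have to fall unequally on the two arms. Both get the same dose of a GFP vector expressing a small RNA, both spend seven days in the same serum, and only transduced cells are scored. General vector effects may move the baseline, but they are already included in the control's 45%. The comparison stands.

The absolute effect is 30% minus 45%, a fall of 15 percentage points. The ratio is 30/45, or 0.67, which is a one-third relative reduction. I'll give both, since "15% lower" is ambiguous.

The unit of replication is the culture, so n = 4. I'll plot the four pairs and calculate the confidence interval from the within-culture differences. As a rough guide, a standard deviation of three points per arm gives a standard error of about two points for the difference and a 95% interval of about 8 to 22 points, narrower if the paired values move together.

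With overexpression confirmed by qPCR and clean secondary-only controls, the result will read: "miR-10a-5p overexpression reduced the GFAP-positive fraction of transduced cells from 45% to 30% after seven days in 5% serum, a decrease of 15 percentage points (33% relative; four independent cultures)."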